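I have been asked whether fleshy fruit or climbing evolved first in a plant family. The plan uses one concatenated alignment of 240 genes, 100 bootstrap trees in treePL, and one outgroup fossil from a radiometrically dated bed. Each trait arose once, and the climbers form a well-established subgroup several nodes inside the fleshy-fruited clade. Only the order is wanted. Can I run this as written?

Colleagues would probably query the fossil's age, but the bed is directly dated. I notice instead that every replicate rests on the same preparation, which can make a number look firmer than it is. In dim retinal images, for instance, two ways of pooling photons give different fluorescence lifetimes while both fit well. Here, another alignment or sample filter might move my ages far outside their intervals while preserving the backbone.

To change my answer, though, it would have to swap the two origins. That could happen on separate branches, but climbing arose in a descendant of the first fleshy-fruited plants. No stretching of branches can put a descendant before its ancestor.

The plan can go ahead. I will use the one alignment, date the trees as usual, and report that fleshy fruit came first, citing the nesting as the evidence.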